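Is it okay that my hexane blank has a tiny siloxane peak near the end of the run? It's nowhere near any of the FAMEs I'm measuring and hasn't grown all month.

Yes, that's fine. A tiny, stable siloxane peak that doesn't overlap your FAMEs or internal standard won't affect your results. Discrete siloxane peaks usually come from the inlet septum or vial cap, whereas column bleed normally appears as a rising baseline at high temperature.

Save a typical blank chromatogram for comparison, keep running a blank with each batch, and carry on. If the peak ever grows or is joined by others near your analytes, try fresh hexane in a new vial with an unpierced PTFE-lined cap, then change the inlet septum and liner if it persists.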